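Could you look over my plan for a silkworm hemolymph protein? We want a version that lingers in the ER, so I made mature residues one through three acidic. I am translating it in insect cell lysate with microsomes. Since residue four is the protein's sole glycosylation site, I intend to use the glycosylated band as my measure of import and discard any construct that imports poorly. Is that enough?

Measure import by proteinase K protection, and test glycosylation separately. Acidic residues between the cleavage site and a nearby sequon can leave a chain imported and correctly cut, yet without sugar. Your score would reject that construct. Wild type would give no warning, because it can be glycosylated even when its export receptor binds beside the site during translation.

Split each reaction into an untreated portion, one with protease, and one with protease plus detergent. Imported chains should survive the protease only while the membranes are intact.

Next, make asparagine-to-glutamine versions of the parent, your variant and an uncleavable control, and resolve them beside the originals on a long gel. If your protected variant runs with both cleavable controls, about 2–3 kDa under the parent, it is cleaved and lacks the glycan. The uncleavable control shows where a chain retaining its signal peptide runs.

Finish with Endo H. Results differ between labs and between acidic mutants, so your silkworm protein may keep its sugar. A downward shift would show that it has.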